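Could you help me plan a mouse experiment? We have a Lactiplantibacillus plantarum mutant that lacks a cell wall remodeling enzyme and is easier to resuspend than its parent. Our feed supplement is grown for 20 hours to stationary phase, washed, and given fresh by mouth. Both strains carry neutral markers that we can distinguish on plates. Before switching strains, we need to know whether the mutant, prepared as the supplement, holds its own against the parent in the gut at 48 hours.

An ordinary competition from your 20-hour cultures will answer this.

With a wall mutant, I first consider whether the inoculum could hide a defect. Some such mutants are misshapen during growth but normal at rest, so overnight cultures can make an important gene seem dispensable. A general claim about the gene would call for exponential inocula too. However, your supplement is given in stationary phase, and you are asking only about that preparation. Those are the right cells to test, and one arm is enough.

1. Grow the strains separately in production medium for 20 hours, and wash them as you would the supplement. Use several independent cultures.

2. Mix equal viable numbers, using a plate-count calibration for each strain, since the same optical density need not give the same colony count.

3. Plate dilutions of each mixture to establish its actual starting ratio.

4. Dose the mice by your normal route at the normal amount. Choose the group size from your usual variation between animals and the smallest loss that would stop you switching.

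5. At 48 hours, collect the same gut segment from every mouse, homogenize it, and count both strains.

6. Calculate each animal's competitive index as CI = (mutant/parent recovered) / (mutant/parent inoculated). Average the log values and transform back to obtain the geometric mean and its confidence interval.

7. Alongside the mice, compete the same mixtures in broth. A similar disadvantage there would suggest a general growth or handling cost.

If the CI is near one and its interval excludes a loss you would care about, the mutant meets your requirement. If it is clearly lower, switching carries a cost. Report the value as the 48-hour CI for stationary-phase cells prepared as the supplement, and base your decision on it.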